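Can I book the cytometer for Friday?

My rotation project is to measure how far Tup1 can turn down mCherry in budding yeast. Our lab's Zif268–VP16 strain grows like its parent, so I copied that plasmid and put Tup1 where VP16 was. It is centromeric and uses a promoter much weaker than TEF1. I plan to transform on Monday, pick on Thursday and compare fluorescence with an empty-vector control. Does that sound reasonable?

Best answer: A quick yes would wrongly treat your healthy activator as proof that the repressor is tolerated. Zif268–Tup1 can leave you with nothing to pick for over a week, despite low copy number and moderate expression. The suspected reason is that its short recognition site brings Tup1 to native genes. Make TetR–nuclear localisation signal–Tup1 instead, and give the mCherry promoter four tet operators. Expect strong repression and ordinary colonies. Support for this is qualitative, so if you keep Zif268, transform both versions together and book only after seeing growth.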